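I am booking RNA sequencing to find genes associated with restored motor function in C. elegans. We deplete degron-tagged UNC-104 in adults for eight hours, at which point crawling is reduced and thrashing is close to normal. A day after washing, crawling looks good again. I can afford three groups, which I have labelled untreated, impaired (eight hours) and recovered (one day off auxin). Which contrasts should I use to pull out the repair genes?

Check those labels before paying for libraries. Your "recovered" worms may still lack much of their UNC-104 and may be developing a thrashing defect. Each behaviour has its own delay after protein loss, and depletion can continue for days off auxin. Your repair list could then contain genes responding to ongoing decline.

1. Score both behaviours across about 1 to 24 hours of uninterrupted auxin, starting groups at different times so that the adults are equally old when tested.
2. Quantify UNC-104 after the eight-hour pulse. If it stays low beyond the thrashing onset, anticipate possible deterioration.
3. Measure crawling and thrashing at washout and one and two days later, against controls of the same age.
4. Collect a recovered group only where both behaviours and the protein approach control levels. Try a shorter effective pulse if necessary.

Contrast each treated group with its own age-matched control, even if that means sequencing one time point. If crawling returns while thrashing worsens, label the sample as mixed, because its expression changes cannot be assigned to repair alone.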